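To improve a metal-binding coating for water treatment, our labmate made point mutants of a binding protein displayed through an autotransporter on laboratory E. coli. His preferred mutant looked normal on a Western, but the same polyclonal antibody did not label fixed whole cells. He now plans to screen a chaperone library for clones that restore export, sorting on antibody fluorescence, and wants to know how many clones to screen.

Establish that export needs rescuing before sizing the screen. A lone mutation can erase polyclonal labeling while leaving display and function intact, probably by burying epitopes that denaturation uncovers for the Western. His sort might merely recover antibody binding.

He should digest intact, unfixed cells with proteinase K, stop the reaction and blot against undigested cells. Wild-type passenger must vanish while a protease-sensitive periplasmic marker survives. If the mutant also vanishes, preferably backed by surface staining of an added tag, it is already exported and the screen is unnecessary.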